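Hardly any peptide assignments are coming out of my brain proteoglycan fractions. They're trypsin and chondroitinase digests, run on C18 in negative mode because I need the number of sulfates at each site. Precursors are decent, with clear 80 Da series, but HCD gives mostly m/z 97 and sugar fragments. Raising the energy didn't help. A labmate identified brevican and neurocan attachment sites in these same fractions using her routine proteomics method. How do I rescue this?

Rerun the fractions in positive mode, taking the peptide from HCD and the sulfate count from the intact precursor mass. Sulfates fall off during HCD, but loss in gentle nanospray appears limited, so one run can give both. In negative HCD, the charge sits on the sulfates and acidic sugars, so more energy gives little peptide sequence. Your labmate's result shows that the samples are usable.

1. Ask for her raw files first, since they may already contain the identifications and sulfate counts you need.

2. Run her method on your column and gradient, with a spray near 1.8 kV and stepped HCD around 20, 30 and 40.

3. Find spectra containing m/z 362.11 and search with a labile 993.281 Da linker on serine, allowing extra disaccharides (379.111), sulfate, phosphate, sialic acid and semi-tryptic cleavage. Permit three sulfates plus one per extra disaccharide.

4. Count sulfates from the precursor mass added to the unsulfated form. Source loss can vary between instruments, so cross-check a few against your existing negative series by neutral mass, within about 5 ppm.

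5. Check the 80 Da steps, because sulfate adds 79.957 and phosphate 79.966. In your negative spectra, fragments at m/z 96.960 support sulfate, while 96.970 and 78.959 indicate phosphate. Lighter forms that coelute exactly with heavier ones may be in-source losses, so see whether they shrink with gentler settings, and treat those counts as minimums meanwhile.

If a series remains unassigned, target its calculated positive ions with longer fill times. For peptides with several possible sites, the sulfate count is a total, so try Glu-C to separate the sites or EThcD to localize the glycans.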